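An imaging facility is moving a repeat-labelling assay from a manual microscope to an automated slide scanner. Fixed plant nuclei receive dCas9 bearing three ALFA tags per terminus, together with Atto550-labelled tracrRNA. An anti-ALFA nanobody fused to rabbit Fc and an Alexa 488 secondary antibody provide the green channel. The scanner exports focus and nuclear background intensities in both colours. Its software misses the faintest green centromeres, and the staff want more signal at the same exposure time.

Start from what the scanner records. If a focus contains N bound complexes, its green and red intensities are

G = g × N × A + Bg, and R = r × N + Br.

Here A is the antibody fluorescence per complex, g and r are constants at fixed settings, and Bg and Br are backgrounds. With exposure fixed, more green signal must come from raising A without reducing N.

Between three and twelve tags, A is roughly proportional to tag count. Going from six tags in total to twelve therefore multiplies it by about 12/6 = 2, whichever instrument collects the light. Keeping the arrays short to protect the protein gives up that factor. Short linkers leave the signal measurably unchanged. The proportionality also has a limit, as twelve tags per terminus weaken labelling and raise background, possibly by impairing dCas9.

The protein to build is thus six ALFA tags, dCas9, six ALFA tags and a histidine tag, with five-residue glycine-serine linkers between copies to match the established version.

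This scaling applies to two-layer detection, so retain it. After ordinary CRISPR-FISH binding, washing, post-fixation and blocking, incubate with the nanobody-Fc minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber. Give three PBS washes of five minutes each. Follow with Alexa 488 anti-rabbit at 1:100 for one hour at 37°C, then wash, dehydrate, air-dry and mount with DAPI. Titrate the antibodies against a no-guide control to keep Bg low.

Subtracting the backgrounds and dividing gives

(G − Bg) / (R − Br) = (g/r) × A.

Since N cancels, this ratio compares constructs despite slide variation. Calculate it for 25 to 50 nuclei per construct at matched protein concentrations, using coincident green and red foci and background from elsewhere within each nucleus. The same cancellation hides poor binding, so examine absolute intensities and background too.

The scaling is empirical and rests on one abundant plant repeat. Confirm it on the scanner, and do not presume it holds for single-copy targets or live cells.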